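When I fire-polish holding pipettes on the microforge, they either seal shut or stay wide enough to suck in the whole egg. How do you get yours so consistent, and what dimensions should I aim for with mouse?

Consistency comes mostly from starting with a square break at the same diameter every time, then polishing slowly at low heat. For mouse eggs, aim for an outer diameter of 80 to 100 µm and an opening of 15 to 20 µm. The egg is roughly 100 µm across with its zona, and openings much above 30 µm start to draw it in.

Pull 1 mm borosilicate tubing without an internal filament to a long, gradual taper. Melt a small glass bead onto the forge wire and, using a calibrated eyepiece graticule, find where the pipette is 90 to 100 µm wide. Touch that point to the bead, warm it until the glass just sticks, then switch off. The wire contracts and should snap it squarely. Discard slanted or jagged ends, since they close unevenly.

To polish, face the tip towards the bead, about half a tip width away, with both in sharp focus so they are at the same height. Raise the heat until the rim just begins to round, then work in bursts of about a second, measuring between them. Closure speeds up as the hole narrows, so go gently below 30 µm and stop at about 20. If it seals before you can react, lower the heat or back away. If it rounds but stays wide, move slightly closer and check that you didn't break it too far up the taper. Shield the forge from draughts, and note the setting and gap that work.

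Add a bend of 20 to 30 degrees, to suit your holder, about half a millimetre to a millimetre behind the tip. Make ten at a sitting and keep a good one as a visual reference. If a correctly sized pipette still deforms eggs, reduce the suction and, on an oil-filled line, check for bubbles. Commercial holding pipettes with these dimensions will tide you over while you practise.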